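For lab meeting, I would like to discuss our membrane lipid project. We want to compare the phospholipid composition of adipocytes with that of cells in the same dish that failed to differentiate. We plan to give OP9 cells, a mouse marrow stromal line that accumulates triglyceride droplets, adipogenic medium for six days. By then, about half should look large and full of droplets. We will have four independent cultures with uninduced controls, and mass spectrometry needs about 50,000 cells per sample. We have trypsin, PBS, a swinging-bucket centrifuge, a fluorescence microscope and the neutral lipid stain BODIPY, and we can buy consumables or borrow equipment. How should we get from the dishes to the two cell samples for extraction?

The tempting route is to trypsinize, spin in PBS, and take floating cells as adipocytes and the pellet as failures. That works for mature fat cells from tissue, but it depends on how much lipid yours hold.

Triglyceride has a density near 0.91 g/ml, the rest of a cell about 1.06, and PBS about 1.005. A cell therefore needs roughly 37 percent lipid by volume to float. A rounded cell 25 µm across with thirty 5 µm droplets would look packed when spread on plastic, yet contain only 24 percent lipid and have a density near 1.024. Young cultured adipocytes generally have many small droplets like this, so I expect many of yours to sink. You would recover a few unusually fatty cells on top and a pellet containing both populations.

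The same arithmetic offers a solution. Medium at 1.03 g/ml holds up cells with more than about 20 percent lipid, and 1.04 holds up those above 13 percent, while lean cells still sink. Sorting on BODIPY could also separate them, but large, fatty cells risk breaking in a sorter, and the wait gives lipids time to change. Yield hardly constrains the choice, since a confluent 10 cm dish should hold a million cells or more, and recovering a fifth of either half is enough. Brief trypsinization is also a minor concern, because it targets proteins and both fractions share the exposure.

I would buy iodixanol and make an isotonic cushion at about 1.035 g/ml. Layer a well-dispersed suspension in PBS over it and spin at about 400 g for fifteen minutes with the brake off. Collect the interface together with any surface cells as adipocytes, and the pellet as undifferentiated cells. Count and extract the adipocytes as a suspension, and process the uninduced controls through the same cushion.

Try one spare dish first, staining both fractions with BODIPY and adjusting the density until each is about 90 percent pure. I am fairly confident this will beat flotation in PBS, though the best density depends on your cells.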